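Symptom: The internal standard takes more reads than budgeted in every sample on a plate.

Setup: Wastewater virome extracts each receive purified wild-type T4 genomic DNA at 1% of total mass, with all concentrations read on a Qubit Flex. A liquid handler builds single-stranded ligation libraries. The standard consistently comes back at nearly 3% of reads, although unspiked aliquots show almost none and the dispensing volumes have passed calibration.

Likely cause: You added more standard than you recorded. Qubit apparently detects only about a third of T4's glucosylated, hydroxymethylated DNA, and ligation recovers it fairly well, giving roughly two to three and a half times the budgeted share. Heavy loss is expected with multiple displacement amplification instead.

Action: For a nominal fraction f, expect kf/(kf + 1 − f). With k = 3, 1% becomes 2.9%. That factor rests on limited evidence, so check it by dividing the clean standard's absorbance-to-Qubit ratio by that of unmodified DNA. Dose future spikes by absorbance, without applying k.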